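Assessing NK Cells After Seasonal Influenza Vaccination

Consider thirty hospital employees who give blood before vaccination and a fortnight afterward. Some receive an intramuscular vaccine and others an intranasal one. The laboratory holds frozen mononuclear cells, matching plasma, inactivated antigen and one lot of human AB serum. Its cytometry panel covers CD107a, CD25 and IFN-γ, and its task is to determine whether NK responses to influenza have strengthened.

Vaccination can alter both antibodies and cells, and each requires its own comparison. Simply following CD107a and CD25 in AB serum reveals little, because existing IgG supports both at either visit. Nor does CD25 reliably reflect T cell help: it depends on IgG and type I interferon, with no detectable need for IL-2.

To examine the cells, pass half the serum through protein G Sepharose, sterile-filter it and confirm by ELISA that about 95–98% of anti-influenza IgG is gone. Culture 200,000 rested cells per well for 18 hours in 10% intact or depleted serum, with and without antigen. Add monensin and brefeldin A at 15 hours. Make background-subtracted IFN-γ the primary readout. The difference between visits within one medium estimates cellular change, while intact minus depleted estimates the IgG contribution. Report cytomegalovirus-seropositive employees separately, as their boost is usually small.

To examine antibodies, expose the same baseline cells to antigen with each visit's autologous plasma for six hours. Compare CD107a within each vaccine type. Intramuscular vaccination can increase it, whereas intranasal vaccination is not expected to.

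Findings vary among laboratories, including the direction of the plasma effect, so confirm these patterns locally.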